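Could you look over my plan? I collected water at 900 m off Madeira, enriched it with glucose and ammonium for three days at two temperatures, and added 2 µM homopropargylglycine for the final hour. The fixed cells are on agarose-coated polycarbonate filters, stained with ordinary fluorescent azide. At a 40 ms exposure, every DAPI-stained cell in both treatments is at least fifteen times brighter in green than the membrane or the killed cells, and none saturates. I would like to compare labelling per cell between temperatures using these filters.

Go ahead with the filters you have. Agarose applied before the click reaction, ordinary azide and membrane fluorescence cause undercounting when starved or slow cells give signals close to background. Those samples call for picolyl azide, later embedding and transfer to glass. Your dimmest cells already stand fifteenfold above background at a short exposure, so there are no hidden cells for those changes to reveal. Photograph both treatments directly on the membrane with identical settings, keep the killed controls as your reference, and compare mean grey value × signal area per hour of incubation across replicates.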